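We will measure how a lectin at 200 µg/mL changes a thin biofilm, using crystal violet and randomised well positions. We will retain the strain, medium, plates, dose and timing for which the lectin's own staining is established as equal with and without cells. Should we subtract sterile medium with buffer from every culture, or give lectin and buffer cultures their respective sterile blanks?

Position effects are the obvious concern, and randomisation keeps them from favouring either group. The choice turns on whether a background measured in sterile wells also holds in cultures. Sometimes it does not. Added protein, probably by coating plastic, can retain more dye when bacteria are absent, so that subtracting it suggests inhibition where there is none.

That error requires the protein's contribution to differ between the two kinds of well. Under your exact conditions it is known to be equal, so the sterile lectin wells measure just what ought to be removed. A single buffer blank would leave that staining in the treated values and count it as biofilm.

Take the second option. Subtract each group's own sterile blank, average the replicate wells, and compare the corrected values across independent experiments.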